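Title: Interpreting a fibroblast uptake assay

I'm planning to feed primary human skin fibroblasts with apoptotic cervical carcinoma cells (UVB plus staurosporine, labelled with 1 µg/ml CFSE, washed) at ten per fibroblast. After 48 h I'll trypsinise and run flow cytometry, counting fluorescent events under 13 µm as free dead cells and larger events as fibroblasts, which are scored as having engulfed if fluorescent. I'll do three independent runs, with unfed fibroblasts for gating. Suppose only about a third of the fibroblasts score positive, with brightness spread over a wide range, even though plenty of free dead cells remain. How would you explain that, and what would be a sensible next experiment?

With ten targets per fibroblast and plenty left over, simple shortage is unlikely. Fibroblasts are inefficient phagocytes that vary in their readiness to engulf, and their meals range from small blebs to several corpses. That readily produces a positive minority with widely varying brightness.

Two features could shift the percentage. First, CFSE dims in acidic phagolysosomes and is lost with digestion, so a cell that ate early may look negative at 48 hours. Continued feeding should keep active eaters visible, making it unlikely that all the negatives are hidden eaters, but the leftover corpses will be increasingly necrotic and may be poorer targets. Second, corpse clumps or fibroblasts with material stuck outside can pass your size gate as positives. Trypsin and singlet gating reduce this, although unfed fibroblasts cannot reveal what remains. Running dead cells alone will show how many exceed 13 µm.

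The likeliest explanation is limited, uneven uptake, with brightness reflecting both the amount eaten and its digestion. The result does not yet establish a fixed subset of competent cells.

Next, I would feed for about four hours, wash, and sample immediately and at 24 and 48 hours. Label the targets with an acid-stable dye plus pHrodo, give the fibroblasts their own label, and confirm internalisation by confocal microscopy against a cytochalasin D control. Then sort positives and negatives, let them recover, and refeed with fresh targets in another colour. If former positives again eat more, the difference is persistent. If both groups respond alike, it reflects chance or a temporary cell state.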